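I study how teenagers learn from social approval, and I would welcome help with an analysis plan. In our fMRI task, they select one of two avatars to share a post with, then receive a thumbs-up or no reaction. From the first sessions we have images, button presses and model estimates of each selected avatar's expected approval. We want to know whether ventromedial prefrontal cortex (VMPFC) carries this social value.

Change the task before scanning anyone else. A teenager expecting approval usually also feels sure of having chosen well, and VMPFC may follow that feeling. Your existing sessions never measured it.

On all remaining trials, collect confidence in the choice, from 50% to 100%, before the avatar reacts. Convert confidence and expected approval to z-scores within each teenager's runs, putting them on one scale. Fit them together as cue modulators with orthogonalisation disabled, and compare their weights in an independent VMPFC mask. Report social value beyond confidence only if expected approval still predicts activity.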